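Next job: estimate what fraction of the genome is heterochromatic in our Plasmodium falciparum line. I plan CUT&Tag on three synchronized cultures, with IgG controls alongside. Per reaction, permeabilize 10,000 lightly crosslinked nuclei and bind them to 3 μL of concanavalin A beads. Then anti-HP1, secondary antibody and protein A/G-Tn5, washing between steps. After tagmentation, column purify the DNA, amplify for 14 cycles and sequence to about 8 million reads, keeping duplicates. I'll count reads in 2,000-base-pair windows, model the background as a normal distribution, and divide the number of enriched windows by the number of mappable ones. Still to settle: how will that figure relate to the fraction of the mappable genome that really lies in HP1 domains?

The figure should be a good approximation of the true mappable fraction in HP1 domains, which I expect to be roughly a tenth. Small differences will come from domain edges and the chosen cutoff.

The question is whether 10,000 nuclei leave enough independent fragments after the washes and column to separate domains from background. A 23 Mb genome gives about 11,500 windows, so 8 million reads average roughly 700 per window. Many will be duplicates, which makes unique fragments the number that counts. Suppose, pessimistically, that only 100,000 survive, about ten per nucleus. If half come from a heterochromatic tenth of the genome, each HP1 window holds roughly 40 fragments and each background window about 5. Sampling scatter is then around 6 and 2 fragments respectively, so the groups remain well separated. Recovery or enrichment would have to be much poorer before they merged.

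The target also suits low input. HP1 is abundant across domains that typically span tens of kilobases, giving runs of adjacent enriched windows. Losing beads or DNA thins signal and background together, so it makes the tracks grainier without moving the domains. Retained duplicates add some scatter, but 14 cycles should not erase a contrast of this size. Windows that straddle boundaries can fall either way, and they are a small share of the total.

I'll fit the normal distribution to the low-count background peak, set the cutoff in its far upper tail, and apply the same mappability mask to numerator and denominator. IgG will show any antibody-independent hotspots. Each culture gets its own estimate, and I'll report the mean and range as the fraction of the mappable genome in HP1 domains. The input can stay at 10,000 nuclei.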